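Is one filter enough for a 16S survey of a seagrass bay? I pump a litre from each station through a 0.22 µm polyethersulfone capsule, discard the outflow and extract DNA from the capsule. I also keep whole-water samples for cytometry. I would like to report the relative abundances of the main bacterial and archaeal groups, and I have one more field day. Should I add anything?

Save the outflow. With that membrane, expect it to contain about a tenth of the prokaryotes, roughly 9-15%. The share varies with membrane material.

A random loss would leave your percentages intact, but this one is selective. Escaping cells are smaller than average and enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea, so the capsule alone tends to underrepresent them. Most abundant taxa occur in both fractions, so your taxon list will suffer less than your proportions.

1. Filter your usual litre into a clean bottle.
2. Count outflow and whole water with a threshold that includes dim cells. Their ratio is the passage fraction, f. Measure it for each sample, since the quoted range has a narrow evidence base.
3. Collect the outflow's cells on a 0.1 µm filter and sequence them separately.
4. Approximate each group's overall share as (1 − f) × its capsule share + f × its outflow share.

Treat the result as an estimate, because read shares are imperfect measures of cell shares and some bacteria pass even 0.1 µm.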